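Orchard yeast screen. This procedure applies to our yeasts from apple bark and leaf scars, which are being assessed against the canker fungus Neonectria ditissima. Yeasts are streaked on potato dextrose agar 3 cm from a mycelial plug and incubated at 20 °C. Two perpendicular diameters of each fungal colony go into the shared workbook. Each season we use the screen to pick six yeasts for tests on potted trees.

1. Plate each yeast with at least two canker strains in triplicate, because a yeast may kill only one.
2. Add fungus-only dishes and a non-antagonistic yeast. Harmless company also shrinks colonies, so this sets the threshold.
3. Before controls reach the rim, record inhibition as 100 × (control diameter − paired diameter)/control diameter. Do not shortlist yet, since colonies can die after expanding and stunted ones can recover.
4. Replate a 5 mm mycelial plug from a fixed, yeast-free position on every dish. This is the essential step, because killers can look like mediocre inhibitors.
5. When control plugs are well grown, after roughly two weeks, record 100 × treated regrowth/control regrowth, subtracting the plug. Zero indicates probable death.
6. Check replicate agreement and flag yeast outgrowth, which can keep living mycelium from emerging.
7. Select first the yeasts that nearly or wholly prevent one strain's regrowth and pass the inhibition threshold for the others. Add other killers and strong reversible inhibitors, because plates cannot establish which will protect trees.
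8. Verify identity and safety before tree work, since antagonists can themselves be pathogens.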